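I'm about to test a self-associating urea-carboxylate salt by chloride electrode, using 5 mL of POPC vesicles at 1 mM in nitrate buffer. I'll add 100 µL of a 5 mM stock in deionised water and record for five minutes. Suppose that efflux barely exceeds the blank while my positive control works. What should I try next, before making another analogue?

Best answer: You would have tried just one way of presenting a compound that sticks to itself. Such compounds can gain or lose apparent activity with the stock solvent, though the reason is unresolved. Plain water can leave members of your family looking inactive when they do transport from DMSO, so you risk redesigning a molecule that already works.

Retest from 5 mM in neat DMSO, and make that your default. Add 100 µL without prediluting, then 200 and 300 µL if matched blanks don't leak, because your present 10 mol% is low for these salts.

Results from other labs are uneven, and 95:5 water/ethanol works for some relatives in a pH-gradient assay. Compare all three solvents yourself at one dose with one vesicle preparation, and specify stock solvent and concentration when you write it up.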